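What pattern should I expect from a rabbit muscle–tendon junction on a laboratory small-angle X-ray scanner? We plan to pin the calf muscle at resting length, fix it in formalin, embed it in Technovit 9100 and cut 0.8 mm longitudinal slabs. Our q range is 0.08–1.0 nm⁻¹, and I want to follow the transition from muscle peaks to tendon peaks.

You'll be reading nanometre distances after replacing the specimen's entire chemical surroundings. Soft structures can contract or reorganise during such exchanges, fixed or not. Formaldehyde-fixed nuclei, for example, shrink markedly on sudden transfer into acid, by a mechanism still unexplained.

Your exchange is water for resin. If it changes the two tissues differently, the transition could seem misplaced or missing, and sound tendon could look disordered.

In bovine muscle, Technovit 9100 can eliminate collagen's peaks while the myofibril (1,0) and (1,1) peaks persist at roughly 1.4 times native q. The cause is unknown and the evidence sparse, so I only suspect the same in rabbit, but tendon's strength is no assurance.

Look for broad muscle peaks near 0.25 and 0.43 nm⁻¹, perpendicular to the fibres and with positions in a ratio near √3. Before fitting collagen, check summed profiles along the tendon axis for a 64–67 nm repeat. Also scan an unprocessed piece and one withdrawn just before embedding, which should reveal where any loss occurs.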